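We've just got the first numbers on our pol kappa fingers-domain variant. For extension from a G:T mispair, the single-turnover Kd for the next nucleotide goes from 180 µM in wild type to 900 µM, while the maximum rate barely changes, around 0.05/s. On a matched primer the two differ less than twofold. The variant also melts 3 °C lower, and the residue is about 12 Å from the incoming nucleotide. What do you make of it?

My best guess is that the residue helps hold the mispaired end in a position ready to accept nucleotide. If the variant spends more time frayed or misaligned, nucleotide must pull it into register, raising the apparent Kd. Once saturated, it reacts at the normal rate. A matched end largely aligns itself, so it suffers less. Fivefold is only about 1 kcal/mol, quite plausible at 12 Å through template contacts or fingers packing.

The main alternative is weaker binding to mispaired DNA, which can give the same pattern if enzyme is not saturating. Test this first by repeating a point near 200 µM nucleotide with fourfold more enzyme. An unchanged rate argues against it.

Also make sure that 900 µM is well determined. You need points up to about 5 mM with free magnesium held constant, or magnesium depletion can create a false plateau. The 3 °C drop worries me less, given the nearly normal matched result, but check that activity survives preincubation for your longest time course.

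If it holds with a second prep, try another mispair and sequence context, and probe the terminus with 2-aminopurine for independent evidence of misalignment. Before claiming weaker nucleotide binding, measure it for both enzymes, for instance by fluorescence titration on a dideoxy version of the mispaired primer. Even with slow chemistry, the rate midpoint can exceed the true Kd if another nucleotide-dependent step speeds extension, though pol kappa may have no such step.

For now, call your values half-saturation constants, and report the roughly fivefold loss in mispair extension efficiency alongside the matched value, since their ratio measures the mismatch-specific effect.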